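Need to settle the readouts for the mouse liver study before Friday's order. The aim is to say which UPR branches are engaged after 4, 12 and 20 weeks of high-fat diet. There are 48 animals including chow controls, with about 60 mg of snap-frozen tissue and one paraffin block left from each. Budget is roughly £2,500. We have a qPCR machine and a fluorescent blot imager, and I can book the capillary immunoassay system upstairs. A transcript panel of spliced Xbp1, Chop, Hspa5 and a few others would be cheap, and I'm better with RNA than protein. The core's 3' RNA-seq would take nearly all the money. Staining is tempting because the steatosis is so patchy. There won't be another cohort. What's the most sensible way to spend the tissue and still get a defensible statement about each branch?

I'd run qPCR on all 48, add a few targeted blots, and skip the 3' RNA-seq, which won't reliably measure Xbp1 splicing.

Pulverise each sample under liquid nitrogen before splitting it, so patchy steatosis affects RNA and protein equally. Allow 15 mg for RNA, 25 mg for protein with phosphatase inhibitors, and 20 mg in reserve.

For IRE1, measure spliced and total Xbp1 plus Dnajb9. For PERK, use Chop, Trib3 and Asns, and for ATF6, use Hspa5, Sdf2l1 and Creld2. Check three reference genes for stability across diet and age.

Spend the protein first on PERK mobility shift and phospho/total eIF2α, since other kinases drive those same transcripts. Without evidence from PERK itself, claim only an integrated stress response. IRE1 can sometimes signal through its kinase without inducing spliced Xbp1 or its targets. That may not apply in liver, so if splicing is flat, check phospho/total IRE1 with a validated antibody or Phos-tag gel. Without that, claim only no increase in splicing. ATF6 antibodies are unreliable, so report that branch as target gene induction. Avoid the fat layer when clearing lysates, and use the capillary system only if your antibodies already work on it.

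Budget roughly £1,100 for RNA, £900 for protein and £200 for H&E, leaving £300 for repeats. Save immunostaining for following up a positive or checking whether bulk measurements hid a focal response.

Before Friday, ask around for tunicamycin-treated mouse liver, or plan to treat mouse cells. Diet effects are often modest, and that control shows that each assay works.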